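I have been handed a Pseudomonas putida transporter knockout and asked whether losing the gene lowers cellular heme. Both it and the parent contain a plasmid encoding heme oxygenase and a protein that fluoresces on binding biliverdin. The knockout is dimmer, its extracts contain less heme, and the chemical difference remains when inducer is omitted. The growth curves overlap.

I notice that all these cells contain the sensor. Uninduced cells may still make enough oxygenase to disturb the two strains unequally, and the extracts would faithfully reflect that disturbance. The knockout alone could even have more heme.

I will grow both strains with empty vector beside the existing groups, measure heme chemically per biomass, and divide knockout by parent in each condition. Only the empty-vector ratio answers the question I was asked. Until I have it, I can say only that heme is lower in knockout cells carrying the sensor.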